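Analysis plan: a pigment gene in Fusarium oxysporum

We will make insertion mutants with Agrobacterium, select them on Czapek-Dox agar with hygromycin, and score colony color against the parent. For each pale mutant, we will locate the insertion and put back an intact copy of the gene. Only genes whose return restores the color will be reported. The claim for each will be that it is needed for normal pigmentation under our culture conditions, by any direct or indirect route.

The analysis will compare the color of the parent, the mutant and the complemented strain in the usual way. Selection on minimal agar can recover F. oxysporum mutants that barely grow on it alone, which matters when a hit is said to affect a trait specifically. Our claim, however, allows indirect routes. A gene that supports pigmentation by supplying a nutrient is still needed for pigmentation, and complementation ties the defect to that gene. We will therefore add no nutritional tests, and will report each gene whose intact copy restores color.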